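Human AMPK made in bacteria normally arrives with a self-added phosphate that steadies its drug-binding pocket. Replace one cysteine elsewhere and that phosphate disappears, possibly because the cysteine's oxidation drives its addition. The enzyme still works but can seem insensitive to drugs. An edit made for one reason can silently remove another property.

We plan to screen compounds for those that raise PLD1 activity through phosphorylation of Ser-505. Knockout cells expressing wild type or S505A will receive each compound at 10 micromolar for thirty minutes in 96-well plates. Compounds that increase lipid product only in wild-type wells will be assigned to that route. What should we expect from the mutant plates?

The sorting assumes that the mutant differs in just one respect, although a second defect would produce the same silence. Ser-505 is our counterpart of the cysteine, and catalysis is the property at risk. Expect flat mutant plates: alanine here reportedly abolishes even basal activity, for reasons unknown. Activators working by any route could then be assigned to Ser-505. The missing phosphate on AMPK can be restored enzymatically, but here we need a different residue. Glutamine blocks phosphorylation and preserves basal activity, although the evidence is limited.

1. Use S505Q for the comparison plates.
2. Assay untreated mutant, wild-type and empty-vector cells, matching PLD1 expression.
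3. Subtract the vector value, and proceed only if mutant and wild type agree within replicate variation.
4. For any untested site, make both alanine and glutamine, and select by this same assay before adding compounds.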